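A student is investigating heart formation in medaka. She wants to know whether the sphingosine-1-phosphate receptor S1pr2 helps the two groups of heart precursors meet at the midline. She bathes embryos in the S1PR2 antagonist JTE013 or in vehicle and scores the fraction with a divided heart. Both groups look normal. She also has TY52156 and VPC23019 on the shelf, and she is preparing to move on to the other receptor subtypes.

**Question 1. Do the normal hearts rule out S1pr2?**

They do not, because she has not shown that JTE013 blocks medaka S1pr2 from the bath. Its label comes from mammalian pharmacology, which can mislead in fish. In zebrafish embryos, 50 µM JTE013 fails to rescue S1pr2 overexpression. TY52156, nominally an S1PR3 antagonist, acts selectively on S1pr1 at 100 µM. VPC23019, nominally an S1PR1 and S1PR3 antagonist, appears to block S1pr1, S1pr2, S1pr3a and S1pr5a at 50 µM. A drug picked by its label may thus do nothing, hit the wrong receptor or hit several. Receptor divergence and poor uptake are possible but untested explanations.

**Question 2. How should she find a usable antagonist?**

She should ask which receptors' overexpression defects each drug rescues. First, she identifies the receptors expressed in the heart precursors and surrounding tissues. Second, she injects each medaka receptor's mRNA into a separate batch of one-cell embryos, adjusting the amount until a defect appears reproducibly. Third, she divides every batch among vehicle and several doses of each antagonist, including drugs that supposedly spare that receptor. The zebrafish window is 5.5 to 24 hours post fertilization, but medaka develop more slowly, so she must set hers by stage. Fourth, she divides the number of affected embryos by the number scored in each group. She wants a drug and dose that lower this fraction relative to vehicle for S1pr2 alone. Finally, she repeats the heart experiment with that treatment and checks the outcome by transient CRISPR knockout of s1pr2.

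**Question 3. Could she save time by adopting the zebrafish assignments?**

She could not do so safely. They rest on sparse phenotypic evidence without binding measurements, and they should not be transferred between species. Her own assignments will likewise cover only the receptors and conditions she tests. If S1pr2 overexpression gives nothing scorable, or no drug rescues it selectively, she should rely on genetics.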